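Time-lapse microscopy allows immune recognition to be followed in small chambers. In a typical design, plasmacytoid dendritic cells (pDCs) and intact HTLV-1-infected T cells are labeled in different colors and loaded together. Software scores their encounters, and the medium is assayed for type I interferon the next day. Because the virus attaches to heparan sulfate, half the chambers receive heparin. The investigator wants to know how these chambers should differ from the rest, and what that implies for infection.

The encounters that trigger interferon bring a pDC against virions embedded in the infected cell's surface matrix. A competitor of free-virus attachment may fail there, and heparin's long, charged chains may instead link matrix to pDC. Expect more contacts and more interferon in treated chambers, with little or no change in transmission. Score the fraction of cells paired, assay interferon, and test transmission separately with reporter T cells, since infection need not follow sensing. Evidence is limited and bridging is inferred, so check several doses against untreated chambers from the same donor.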